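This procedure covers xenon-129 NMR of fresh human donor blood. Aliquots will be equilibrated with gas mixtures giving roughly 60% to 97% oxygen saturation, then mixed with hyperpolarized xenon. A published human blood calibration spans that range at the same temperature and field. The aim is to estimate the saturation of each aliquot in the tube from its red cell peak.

1. Confirm that the calibration covers the samples. Trouble arises when a curve is carried into another species or beyond full saturation. In healthy ventilated pigs, for example, the shift falls with added oxygen, even once arterial blood is saturated. These samples are human and lie inside the calibrated range, so the published curve applies.

2. Keep each tube sealed and at the specified temperature, because air contact changes oxygenation and the curve assumes those measuring conditions.

3. Acquire the spectrum and fit the red cell and plasma peaks. Use the publication's frequency reference, so that your shifts and its shifts share a scale.

4. Locate each red cell shift on the curve and read off the saturation. In human blood the two rise together, so a lower shift means a less saturated sample.

5. Convert both ends of the fitted frequency interval in the same way, to show how fitting uncertainty affects the estimate. Report these saturations from the existing calibration, without constructing a new one.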